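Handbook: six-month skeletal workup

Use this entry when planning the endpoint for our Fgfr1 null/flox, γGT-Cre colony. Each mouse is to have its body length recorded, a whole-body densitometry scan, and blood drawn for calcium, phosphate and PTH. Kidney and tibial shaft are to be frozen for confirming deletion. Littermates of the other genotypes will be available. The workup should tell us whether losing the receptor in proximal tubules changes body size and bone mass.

1. **Collect spine as well as tibia and kidney.** With this driver and gene, spine shows an excision signal that long bone lacks. The evidence is meagre, so test several animals.
2. **Do the PCR in Cre-positive flox/+ mice, with Cre-negative controls.** The inherited excised allele in null/flox mice would make every tissue look recombined.
3. **Record tail shape and radiograph the spine of every mouse.** Curly tails are usual in the knockouts, and vertebral defects affect a large minority, so spot checks can miss them.
4. **Count defects by genotype, including Cre-only and Cre-negative null/flox mice.** The cause is unknown, and these groups test for contributions from the transgene and the null allele.
5. **List limb measurements separately, with the blood results.** Misshapen vertebrae could skew length and whole-body density, though by how much is not established.
6. **Let the spinal findings govern the conclusion.** If there is excision or malformation, mark spinal values, length and whole-body density as potentially confounded, and do not assign them to the kidney yet.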